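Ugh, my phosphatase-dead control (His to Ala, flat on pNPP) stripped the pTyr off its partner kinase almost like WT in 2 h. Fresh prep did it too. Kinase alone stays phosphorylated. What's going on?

My best bet is residual activity. A single His to Ala change can leave some turnover, which pNPP may miss but a tightly bound partner reveals. In a PHP phosphatase, losing a metal-binding His can do this even when phosphopeptide assays are flat too. If WT finishes in two minutes, a mutant fifty times slower looks much the same at 2 h.

Run both proteins for 0, 2, 5, 15, 45 and 120 minutes, alongside WT diluted 1:10, 1:100 and 1:1000. Quench in hot SDS buffer and blot for pTyr and total kinase. The dilution that matches the mutant estimates its activity. If it is much slower, use less enzyme and stop when WT has just finished, but don't call it dead, as it could still work in cells.

If there is ATP or ADP around, the mutant could instead be stimulating the kinase to run backwards, handing its phosphate to ADP. Include a reaction with thoroughly desalted kinase. If the loss stops, then returns with added ADP, keep the assay free of nucleotide.

A contaminating phosphatase is less likely given the flat pNPP, though it could follow both preps. Check by purifying on unused resin, adding gel filtration and seeing whether activity tracks the mutant peak.

For a cleaner control in a PHP enzyme, try changing the catalytic Arg in motif III to Ala. In other families, also remove the nucleophile or a metal ligand. Confirm that the new mutant still binds and leaves kinase pTyr at the no-enzyme level after a long incubation. If your original matches WT even at early times, that His may be dispensable on this substrate.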